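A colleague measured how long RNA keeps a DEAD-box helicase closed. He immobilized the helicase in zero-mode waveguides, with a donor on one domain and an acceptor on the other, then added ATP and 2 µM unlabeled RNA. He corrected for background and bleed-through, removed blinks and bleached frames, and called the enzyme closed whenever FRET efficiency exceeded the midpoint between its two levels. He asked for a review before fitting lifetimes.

A midpoint cutoff on efficiency is most people's first choice, and here it is right. It fails when acceptor-labeled molecules from solution accumulate on the waveguide, raising acceptor intensity A with no fall in donor intensity D. The remedy then is a per-trace threshold on A × (D − D0)², where D0 is the unbound donor level. His only dyes are on the immobilized helicase, however, and any RNA that sticks is dark. He should keep his assignments, check as usual for opposing steps at transitions, and fit the lifetimes.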